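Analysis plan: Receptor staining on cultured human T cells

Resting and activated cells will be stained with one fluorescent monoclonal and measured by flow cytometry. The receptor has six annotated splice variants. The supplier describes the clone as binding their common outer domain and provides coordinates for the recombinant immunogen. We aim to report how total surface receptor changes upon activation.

Before calling fluorescence "total receptor," we will translate all variants, collapse identical proteins and align each against the immunogen from end to end. The domain description is insufficient because the immunogen may include neighboring spliced sequence, allowing an isoform switch to resemble receptor loss.

Variants containing the full immunogen will be presumed detectable. Those containing only part will be expressed individually and stained, with an extracellular tag verifying surface expression and empty vector defining background. If any surface-expressed variant escapes detection, we will report the signal as representing only the recognized subset.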